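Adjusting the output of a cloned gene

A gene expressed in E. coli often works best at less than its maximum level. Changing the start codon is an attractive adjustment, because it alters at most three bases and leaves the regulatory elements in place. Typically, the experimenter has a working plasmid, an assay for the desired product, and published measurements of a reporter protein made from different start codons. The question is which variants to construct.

The customary choice is a graded series from the reporter measurements, but those strengths can change severalfold and fall in a different order on another gene. Neither matching the upstream sequence nor keeping to canonical starts prevents this.

Instead, randomize all three start positions of the target gene and screen for the output you want, alongside the parent. With an even pool, 100 colonies give a 99% chance of success if any three codons would suffice. Sequence, rebuild and retest the winners. Few genes have been characterized this way, so let your own assay decide.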